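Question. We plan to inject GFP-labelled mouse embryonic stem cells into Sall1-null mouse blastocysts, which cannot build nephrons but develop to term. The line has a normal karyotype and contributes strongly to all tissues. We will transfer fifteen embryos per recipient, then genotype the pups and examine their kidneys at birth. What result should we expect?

Model answer. Poor donor cells are the usual worry, but this line contributes strongly throughout the body. Less obviously, there is just one late observation, which would miss anything removed beforehand. Small clots injected into a rat's brain circulation, for example, block vessels yet can be gone within a day. For kidneys to go uncounted, the rescued embryos would have to die early. That is the danger with rat donors in mice, where the contribution needed for rescue, roughly 30–40% of tail cells, reportedly prevents survival beyond embryonic day 14.5.

Here both partners are mouse, so that deadline does not apply. Collect at birth as planned, and expect well-colonised nulls to have kidneys with donor-derived nephrons, alongside collecting ducts and stroma of mixed origin.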